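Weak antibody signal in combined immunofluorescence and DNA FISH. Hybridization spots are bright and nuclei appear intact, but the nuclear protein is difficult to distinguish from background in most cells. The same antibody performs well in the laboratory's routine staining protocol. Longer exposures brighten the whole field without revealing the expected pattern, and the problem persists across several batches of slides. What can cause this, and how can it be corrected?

The likeliest cause is the FISH fixative, if it is methanol/acetic acid, which extracts histones and many other nuclear proteins while preserving DNA. Use the routine staining fixation instead, typically 4% formaldehyde for 10 minutes followed by 0.5% Triton X-100. If the FISH needs acid, fix in cold methanol and apply both antibodies first, since completed staining can survive methanol/acetic acid. Results vary between labs, so check the signal after both acid and hybridization.

Alternatively, protease, acid pretreatment or heat denaturation may destroy the epitope or strip bound antibody. Omit pepsin and HCl, complete the antibody staining first, and, for heat-denaturing FISH, post-fix in 4% formaldehyde for 10 minutes before hybridizing. Use small dyes such as Alexa Fluors, which tolerate heat.

To distinguish these, stain a slide straight after the FISH fixation, beside a routine control. Weak signal at this stage implicates fixation, whereas good signal implicates later steps. If the signal cannot survive FISH, image it first and relocate the same cells after hybridization.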